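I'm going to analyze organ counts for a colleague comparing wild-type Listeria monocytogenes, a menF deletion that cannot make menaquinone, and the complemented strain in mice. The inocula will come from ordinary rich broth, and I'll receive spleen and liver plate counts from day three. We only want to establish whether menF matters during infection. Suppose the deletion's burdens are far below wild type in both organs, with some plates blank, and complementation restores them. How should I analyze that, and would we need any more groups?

You would need no more groups, and the standard analysis will answer your question.

There is a situation in which this mutant needs extra preparation. After rich broth, it multiplies normally for several hours in mouse macrophages, probably by using menaquinone it brought along. After growth with limiting menaquinone, it is impaired. A brief stretch of normal growth therefore has to be retested with limited cells and an add-back control before anyone calls the cofactor dispensable or host-supplied.

You, however, would be looking at a large defect and asking only whether the gene matters. The broth would plainly not have concealed the answer. Severe attenuation in mice is the known behavior of menF mutants without any depletion, so proceed as follows.

1. Convert colonies to burden per organ. Multiply the colony count by the dilution factor and the total homogenate volume, then divide by the volume plated.

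2. Combine replicate plates into one value per organ per mouse, since the animal is your experimental unit.

3. Calculate the detection limit as the burden corresponding to one colony at the lowest dilution plated. Keep organs with no colonies in the dataset, flagged as below that limit.

4. Plot every mouse on a log scale, with separate spleen and liver panels. Show the medians and the detection limit, and give the plated inoculum doses in the legend.

5. Compare the deletion with wild type and with the complemented strain. A Kruskal-Wallis test followed by Dunn's comparisons, adjusted for multiple testing, is suitable. Treat values below the limit as tied at the bottom.

6. Report the fold difference between medians, stating it as a minimum if the mutant's median is below detection.

With much lower burdens that complementation restores, write that menF is required for full virulence in mice, and finish the figure with the three groups you have.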